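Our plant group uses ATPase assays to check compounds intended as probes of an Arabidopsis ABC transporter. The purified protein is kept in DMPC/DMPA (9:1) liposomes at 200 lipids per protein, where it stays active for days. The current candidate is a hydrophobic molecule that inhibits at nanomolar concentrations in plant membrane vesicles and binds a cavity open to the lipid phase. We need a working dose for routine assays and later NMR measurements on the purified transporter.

Most people would first add ten equivalents to the stock liposomes and count on at least partial inhibition. Be prepared for almost none. Membranes that keep a protein active can still mask an inhibitor that arrives through the lipid, possibly by admitting it poorly. The dose penalty can be on the order of 30-fold. Support for that figure is slim and does not come from plant proteins, so establish your own as follows.

1. **Prepare native-like liposomes alongside the stock mixture.** This step matters most. POPE/POPG (4:1) serves for E. coli proteins, but here you should base the blend on the transporter's plant membrane. Hold both at 200 lipids per protein so that the doses are comparable.

2. **Cover 1 to at least 300 equivalents in each.** Ending at 100 could make a real inhibitor look inert. Start with a fixed one-hour preincubation at room temperature. Give each series its own solvent control, since basal rates may differ.

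3. **Convert doses to membrane loading.** The upper limit is moles of compound divided by total moles of compound and lipid. Ten equivalents gives about 5%, and 300 gives 60%. At the latter level, aggregates or a disrupted bilayer could imitate specific inhibition, so a change of lipids is the better remedy.

4. **Investigate any potency gap.** Make protein-free vesicles in heavy water with roughly one compound per five lipids, and acquire proton magic-angle-spinning NOESY data at 50 to 400 ms mixing. Reduced cross peaks to the acyl chains suggest reduced penetration. They cannot prove it, because intensity also depends on mobility.

5. **Log the working dose together with its lipids.** Choose the blend that responds to little compound, and verify basal turnover and the protein's spectral fingerprint. Take a new compound-free spectrum there, as lipid changes alone can move signals. An unchanged fingerprint never substitutes for the inhibition assay.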